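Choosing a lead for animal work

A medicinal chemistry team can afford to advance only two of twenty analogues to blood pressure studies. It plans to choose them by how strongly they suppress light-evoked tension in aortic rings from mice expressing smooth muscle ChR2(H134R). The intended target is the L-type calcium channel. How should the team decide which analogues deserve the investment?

Light-evoked tension in these rings reliably reflects L-type block only under dim illumination, below about 0.1 mW/mm². Bright light sustains almost full force despite block, probably by letting calcium through ChR2, so a ranking made at maximal force could discard the best analogue.

Collect the ranking data from fresh rings at 0.05 mW/mm², settling for roughly a third of maximal tension. Include 1 µM nifedipine, which should abolish contraction. Rank light-stable analogues by fractional loss of tension against vehicle at equal concentrations, and advance the best two whose action is confirmed by calcium current recordings.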